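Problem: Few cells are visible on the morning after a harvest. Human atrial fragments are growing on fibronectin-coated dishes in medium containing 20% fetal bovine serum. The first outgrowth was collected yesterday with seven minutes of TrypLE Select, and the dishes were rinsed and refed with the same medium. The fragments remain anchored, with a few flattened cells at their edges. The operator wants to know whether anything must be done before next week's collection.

Action: Continue normal feeding. Sparse cover is expected a day after the outgrowth has been removed. Later harvests can collapse in serum-free cultures, where TrypLE probably strips the fibronectin and the medium supplies nothing to replace it. Those dishes should receive 10 µg/mL fibronectin after each collection. This medium contains 20% serum, which provides attachment proteins at every feed, and the flattened cells show that the surface supports spreading. Recoating should therefore be unnecessary. Harvest again near confluence, then rinse and refeed as before.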